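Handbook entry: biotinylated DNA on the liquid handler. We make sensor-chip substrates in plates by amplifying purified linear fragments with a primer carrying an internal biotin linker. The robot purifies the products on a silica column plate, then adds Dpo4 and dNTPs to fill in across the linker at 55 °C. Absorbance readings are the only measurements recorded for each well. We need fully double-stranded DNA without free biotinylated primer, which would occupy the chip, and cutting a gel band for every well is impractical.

Program a second column purification between the fill-in and an Exonuclease I digestion. This placement matters more than any other setting.

1. Treat every well as containing primers. Absorbance cannot distinguish them from product, and the first column may have let some through.
2. Transfer the reactions to a fresh column plate immediately after the 55 °C incubation. Simply dispensing exonuclease into the wells is risky because Dpo4 still works at 37 °C. At that temperature, primers can pair through short matches and be extended into dimers, which a single-strand nuclease cannot digest. The column removes polymerase and dNTPs. Brief heating is no substitute, since Dpo4 is thermostable.
3. Bring the eluates to 1X ThermoPol buffer, because the exonuclease needs magnesium.
4. Add 0.5 µl of Thermolabile Exonuclease I per 100 µl of cooled sample, and hold at 37 °C for 4 minutes. Remaining primers can now be digested without being extended.
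5. Keep the plate on ice until the block reaches 80 °C, then heat for 1 minute to inactivate the nuclease.
6. Column-purify with two washes to remove enzyme and digestion products. Elute in 10 mM Tris-HCl, pH 8.0.
7. Run aliquots from before and after digestion on native and denaturing gels. Look for full-length DNA alone. A new band between primer and product suggests dimers, so gel-purify or remake that sample. More nuclease is unlikely to help.

Omit steps 2 and 3 only when denaturing PAGE with SYBR Gold shows no primers in the PCR product. Do not use this program in place of gel extraction for PCRs templated by plasmid, which survives digestion.

The precaution rests on qualitative observations from one laboratory, and no safe primer concentration is known, so repeat step 7 for each new primer pair.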